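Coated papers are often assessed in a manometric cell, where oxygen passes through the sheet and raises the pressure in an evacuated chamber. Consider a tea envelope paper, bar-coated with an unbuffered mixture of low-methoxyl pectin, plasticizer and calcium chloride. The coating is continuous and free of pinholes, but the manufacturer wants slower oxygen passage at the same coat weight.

The usual remedy is extra calcium chloride, but this risks cracking, and the salt acidifies pectin to about pH 3.5, leaving half its carboxyl groups un-ionized. Keep the calcium dose and change the counter-ion. Replace each gram of anhydrous chloride with 1.68 g of anhydrous calcium propionate. The pH rises toward 4.8 and oxygen permeance generally falls, probably because more carboxylates can crosslink. Since findings vary among laboratories, verify the gain on replicate sheets made with each salt at equal coating thickness, including a measurement at service humidity.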